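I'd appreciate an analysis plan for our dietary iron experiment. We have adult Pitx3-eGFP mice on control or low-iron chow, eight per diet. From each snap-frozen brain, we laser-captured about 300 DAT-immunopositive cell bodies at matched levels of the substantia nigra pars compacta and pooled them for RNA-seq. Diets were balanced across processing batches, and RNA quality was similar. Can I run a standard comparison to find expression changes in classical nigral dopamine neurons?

Laser-capture libraries come from cell bodies that are recognised in a section and cut out where they lie. Their composition is set by what the operator picks, and a neuron need not survive digestion or sorting to contribute RNA.

With Pitx3-eGFP mice, trouble arises when adult midbrain is dissociated and pooled on GFP alone. The reporter includes a small Dat-low population, roughly half non-dopaminergic, that can become most of the recovered cells. That design needs another identity marker and a check against tissue. You picked cells by DAT staining in the tissue itself, so go ahead with the standard comparison.

1. Trim adapters, align the reads and make a gene count table with one column per mouse. Your sample size is eight per diet, regardless of how many cells you captured.

2. Inspect mapping rates, duplication, gene-body coverage and detected gene numbers. As with any laser-capture material, look for samples carrying unusual amounts of RNA from adjacent glia.

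3. Create an edgeR design containing processing batch and diet, with control chow as the reference. Include sex if you used both sexes.

4. Remove weakly expressed genes with filterByExpr, apply TMM normalisation and view an MDS plot for outlying samples.

5. Estimate dispersions, fit the model with glmQLFit and test the diet coefficient with glmQLFTest.

6. Report effect sizes and adjusted P values, using a false discovery rate chosen in advance, such as 5%. Show each animal's values for the genes you discuss.

In your methods, describe the material as DAT-positive cell bodies from the pars compacta and give the levels sampled. That matches the population you set out to study, and the counts need no reweighting for cell recovery.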